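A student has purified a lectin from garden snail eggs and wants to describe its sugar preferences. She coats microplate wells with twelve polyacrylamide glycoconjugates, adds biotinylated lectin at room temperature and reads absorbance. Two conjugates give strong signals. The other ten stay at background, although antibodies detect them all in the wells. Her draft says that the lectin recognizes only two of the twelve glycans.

**1. Does the antibody staining justify her conclusion?**

No. It establishes that the glycans are present, but her lectin may be unable to reach them. Spacer, core sugars, density and adsorption vary among conjugates, so a real ligand can look negative on one carrier.

**2. What should she do next?**

Above all, she should test every glycan on both polyacrylamide and human serum albumin. She should coat them side by side at about 10 µg/ml, verify coating, titrate the lectin and subtract each glycan-free carrier's signal. She should run binding at 4°C and room temperature, then check the pattern on natural material, such as phenotyped saliva. Competition with soluble conjugate confirms positives.

**3. How should she word the outcome?**

Reproducible, specific signal on either carrier counts as binding, with carrier and temperature named. Disagreement is called presentation-dependent. "No detectable binding" requires failure on both carriers at both temperatures, with working controls and no contradiction from natural material. Evidence on how often carriers disagree is thin, so her own paired wells must settle it for this lectin.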